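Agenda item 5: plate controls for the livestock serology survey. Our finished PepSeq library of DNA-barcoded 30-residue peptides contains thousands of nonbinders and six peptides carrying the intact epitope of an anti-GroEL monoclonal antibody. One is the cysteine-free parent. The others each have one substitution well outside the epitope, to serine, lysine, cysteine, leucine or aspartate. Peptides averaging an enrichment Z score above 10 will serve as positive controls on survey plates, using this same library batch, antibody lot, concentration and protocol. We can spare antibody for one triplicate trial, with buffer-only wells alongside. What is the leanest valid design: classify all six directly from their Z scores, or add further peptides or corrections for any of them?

It helps to begin with what a positive control has to do. It must give a strong signal whenever a plate has worked and lose that signal when the antibody capture fails. We do not need to know its affinity, or why it scores differently from its neighbours.

The easiest assumption to make is that a substitution outside the epitope is harmless, so imagine that it is not. Cysteine is the best suspect, because it can form disulfide bonds. Two linked peptides might grip the antibody more tightly, while an oxidised or obstructed one might bind less well. That would matter if we were using the scores to map the epitope. Here, however, each peptide is judged on its own measured score, and the survey uses the same library batch, antibody and protocol. Whatever the cysteine does to the signal is already part of what we measure. Its oxidation could drift in storage, but nothing suggests a drift large enough to remove strong binding to an intact epitope.

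Next, consider whether a peptide could score well without any antibody. Leucine adds a little stickiness, and lysine or aspartate changes the charge, which might alter binding to the beads. The buffer-only wells show that background directly and provide the baseline for enrichment. They also account for some peptides being more plentiful in the library than others.

Finally, a Z score needs a trustworthy picture of what nonbinding looks like. Thousands of nonbinders supply that, and six binders are too few to distort it. Triplicates will expose a stray well, and a threshold of 10 lies far beyond ordinary noise. Extra peptides would mean remaking a finished library to explain differences we have no need to explain.

Run the one triplicate trial with its buffer-only wells and classify all six directly, accepting those that average a Z score above 10. None needs added peptides or a correction, including the cysteine variant. I am confident this is sufficient for choosing plate controls.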